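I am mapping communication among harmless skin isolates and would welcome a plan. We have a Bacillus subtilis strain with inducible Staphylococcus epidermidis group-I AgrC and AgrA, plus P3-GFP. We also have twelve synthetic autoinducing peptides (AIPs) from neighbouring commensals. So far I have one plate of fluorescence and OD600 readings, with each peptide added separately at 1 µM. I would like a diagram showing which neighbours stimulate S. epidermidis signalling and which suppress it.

Your plate cannot yet set the direction of the arrows, because some peptides that inhibit agr natively activate B. subtilis reporters when added alone. With S. aureus AgrC-I, the inhibitor AIP-III gives about 70% of the cognate response. Some inhibitors also partly activate the S. epidermidis receptor. Natural AIPs such as yours, and their close analogues, are the kind known to do this.

1. Establish your range. Calculate F as blank-corrected fluorescence divided by OD600 for uninduced cells, induced cells with vehicle, and induced cells with saturating S. epidermidis AIP-I. A lightly induced reporter of this type can span around thirtyfold, whereas basal AgrA activity can hold the S. aureus version to about twofold. If your background is high, check an AgrA-only strain and titrate the inducer, then recheck growth and inhibitor responses.

2. Add several established inhibitors singly, including noncognate natural AIPs. This shows how bright an inhibitor can look in your hands.

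3. Convert each neighbour's reading to (F_sample − F_vehicle)/(F_cognate − F_vehicle). Leave negative scores in, and treat positive ones as provisional.

4. Run all twelve in competition, starting with 1 µM peptide against 200 nM AIP-I. This is the most important plate you are missing. A peptide that stimulates alone but reduces the AIP-I signal is a partial agonist in this strain and could be a suppressor in S. epidermidis.

5. Obtain dose–response curves before assigning arrow thickness. Agonists of quite different native strength can look alike at 1 µM.

6. Verify every arrow your conclusions depend on with an S. epidermidis reporter. Moving the whole agr operon into B. subtilis does not replace this step.

Expect most directions to hold. However, this guidance rests on small peptide panels, inducible plasmids and 24-hour readings, so pilot your own doses and timing. Wherever the hosts disagree, draw the native result.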